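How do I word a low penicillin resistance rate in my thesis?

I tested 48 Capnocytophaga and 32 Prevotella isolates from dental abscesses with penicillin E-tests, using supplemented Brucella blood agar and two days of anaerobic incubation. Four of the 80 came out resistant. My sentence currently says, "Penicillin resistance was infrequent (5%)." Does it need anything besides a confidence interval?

It needs evidence that the other 76 really are susceptible. E-tests can give penicillin MICs below the reference value in these organisms, even on your medium, and a confidence interval will not account for that. You could be seeing only about half of the resistance. Support for that amount is limited, and Capnocytophaga may be affected more than Prevotella, so check each genus instead of doubling your figure.

Retest all 80 by agar dilution, or send them to an anaerobe reference laboratory, and keep the same breakpoint. Sending only the four resistant isolates could never raise your count. Put the agar dilution rate in the thesis. Also give the very major error rate, which is the number falsely susceptible by strip divided by the number resistant by agar dilution. The target is no more than 3%.

If retesting is impossible, a nitrocefin beta-lactamase test is a reasonable cross-check, though a negative result does not rule out resistance. Then drop "infrequent," add your interval and write: "Gradient strips identified resistance in 4 of 80 isolates (5%). As strips can miss penicillin resistance and susceptible results were unconfirmed, the actual rate may be considerably higher."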